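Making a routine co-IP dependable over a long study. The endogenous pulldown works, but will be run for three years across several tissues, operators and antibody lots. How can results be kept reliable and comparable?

Run a common reference lysate in every batch, and secure your antibody supply now. Together these reveal drift and remove its likeliest source.

1. Make enough single-use reference aliquots for the study plus half again, stored at −80 °C. Confirm that the complex survives freezing, or store tissue powder instead.
2. Reserve one antibody lot, preferably a recombinant monoclonal. Compare any replacement antibody, beads or reference with the old in three parallel runs.
3. Validate each tissue for extraction and antibody capacity, using knockout material where possible. If the bait has a close isoform or paralog, probe the IP for it with each new tissue and lot, since an antibody that is specific on blots can still capture a folded relative and its partners.
4. Fix the time to freezing, protein concentration, antibody and bead amounts, incubation and wash timing in a written protocol.
5. Include input and IgG controls, and image within the linear range. Report prey divided by recovered bait, relative to the reference.
6. Use about ten initial runs to set limits. Chart bait recovery and the reference ratio, investigating beyond two standard deviations and repeating batches beyond three.
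7. Qualify new operators on blinded split samples.
8. Balance experimental groups across batches and operators, and include batch in the analysis. Nothing rescues controls run in year one and treated samples in year three.

Compare effects within each tissue first, since raw ratios also reflect expression. Keep raw images, lot records and a spare piece of every sample.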